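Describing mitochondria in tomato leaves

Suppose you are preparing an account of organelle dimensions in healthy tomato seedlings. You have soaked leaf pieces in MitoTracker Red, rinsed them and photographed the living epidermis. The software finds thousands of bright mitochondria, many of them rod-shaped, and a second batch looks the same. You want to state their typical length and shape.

Take the baseline from unstained plants that stably express a mitochondrial fluorescent protein, such as matrix-targeted GFP. In Arabidopsis, MitoTracker Red can make mitochondria appear larger and more elongated than such markers do. Neither bright images nor a matching second batch can rule this out, because every stained sample would share the error. The evidence is thin, the cause is unproven, and tomato may behave differently, so test your own protocol if you need the dye.

Divide reporter seedlings into stained and mock-stained groups, with the same solvent, incubation, rinses and time under the coverslip. Keep cell layer and light history constant throughout. In Arabidopsis leaves, a few hours of high light lengthens epidermal mitochondria while those of the mesophyll stay rounded.

Measure both groups in the reporter channel with identical segmentation. Find each seedling's median length, average the medians within each group, and calculate:

Bias (%) = 100 × (stained / mock − 1)

Obtain a confidence interval, for example by resampling whole seedlings within groups. A positive bias suggests that staining lengthens the organelles themselves.

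Next, overlay the dye and reporter outlines in stained cells. Larger dye outlines point to a labeling or imaging artifact. Matching outlines do not clear the dye, since a mitochondrion that has really lengthened looks long in both channels.

If you find bias, lower the concentration, shorten the staining and test again. Accept the protocol only when the interval excludes any difference that would change your description.

Reporters can disturb morphology too, so confirm key findings with an outer membrane marker, and cross the reporter into any mutants you later compare. Check unexpected shapes by electron microscopy of dye-free tissue, remembering that thin sections underestimate length.

Until then, report your values as lengths of stained mitochondria that may overestimate native length. The dye remains useful for locating mitochondria and detecting strong changes between identically stained groups.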